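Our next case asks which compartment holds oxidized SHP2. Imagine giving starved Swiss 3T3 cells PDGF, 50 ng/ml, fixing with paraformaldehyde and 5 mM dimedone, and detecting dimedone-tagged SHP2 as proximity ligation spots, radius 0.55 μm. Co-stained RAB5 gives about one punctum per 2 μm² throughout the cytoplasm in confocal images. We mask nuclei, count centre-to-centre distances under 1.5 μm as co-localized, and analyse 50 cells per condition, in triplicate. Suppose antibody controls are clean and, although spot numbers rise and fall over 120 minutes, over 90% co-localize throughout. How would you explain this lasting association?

We would explain it by chance, because almost any cytoplasmic spot would pass this test. A circle of radius 1.5 μm covers about 7 μm² and so holds, on average, 3.5 RAB5 puncta. If these are scattered roughly at random, the probability of finding at least one is 1 − exp(−3.5), or about 97%. We therefore expect over 90% co-localization at every time point, however spot numbers change, and neither clean antibody controls nor more cells will lower that baseline. The compartment remains unidentified. To find it, we would compare nearest-neighbour distances with those of spots randomized within each cell's cytoplasm, include other compartment markers and, ideally, image at higher resolution.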